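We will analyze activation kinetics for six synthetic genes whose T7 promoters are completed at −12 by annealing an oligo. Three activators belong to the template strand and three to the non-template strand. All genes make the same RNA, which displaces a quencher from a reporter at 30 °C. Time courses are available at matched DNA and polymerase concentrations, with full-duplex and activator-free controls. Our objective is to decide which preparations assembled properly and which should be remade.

The natural first pass is to flag everything slower than the full duplex, but that would reject sound preparations. A non-template nick at −12 itself roughly doubles response time, whereas a template nick costs little.

We will therefore group genes by nicked strand and compare half-response times within groups. Only unexpectedly slow genes will be flagged, and a native gel will check their annealing. Because the twofold figure is thinly supported, it will not serve as a cutoff. Genes needing more speed will be redesigned with continuous non-template strands.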